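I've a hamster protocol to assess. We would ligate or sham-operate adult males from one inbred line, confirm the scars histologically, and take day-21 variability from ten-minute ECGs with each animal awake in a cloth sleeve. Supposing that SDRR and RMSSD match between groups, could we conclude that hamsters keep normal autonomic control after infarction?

That inference needs controls with something to lose while being measured. Two groups pressed against the same lower bound will agree whatever their health. If the sleeve leaves this line with a nearly uniform heartbeat, we could mistake a blind assay for a resistant species.

I don't know that it does. Restrained C57BL/6 mice can behave that way, probably from high sympathetic drive, whereas their F1 hybrids with 129 start three to four times higher and fall 60–80% after infarction. Findings vary among labs, so I need our own check.

Before surgery, I'll compare sleeved baselines from this line and another stock, and see whether autonomic blockade removes any gap. We should use animals with ample autonomic variability in the sleeve, or else treat a null as inconclusive. Changing stock also means rebudgeting deaths, which take about half of infarcted mouse hybrids.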